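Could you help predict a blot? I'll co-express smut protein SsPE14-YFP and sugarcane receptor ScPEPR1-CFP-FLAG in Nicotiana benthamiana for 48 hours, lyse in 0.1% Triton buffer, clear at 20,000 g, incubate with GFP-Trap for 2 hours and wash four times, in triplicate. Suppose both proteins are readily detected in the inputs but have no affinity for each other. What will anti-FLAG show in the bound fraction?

Let's draw what the blot actually detects. Anti-FLAG reports any FLAG-bearing protein that stays on the beads, however it got there. We hope for a chain running from bead to YFP to SsPE14 to receptor, so we rub out the link between SsPE14 and the receptor and ask whether another route remains.

One does, because the receptor carries CFP. GFP-Trap is a nanobody that recognises GFP and its close derivatives, including both YFP and standard CFP, which share the surface it binds. The receptor is therefore a bait in its own right. Binding is roughly nanomolar or tighter, so two hours allows efficient capture and four washes won't remove it. SsPE14-YFP could compete for sites, but it would have to nearly exhaust the beads to hide the receptor, which is unlikely with a normal bead quantity.

We might also wonder whether the receptor sticks nonspecifically to the beads or to YFP, especially as a membrane protein in only 0.1% Triton. That could add some background, but it should be minor beside direct capture. Poor extraction won't remove the signal either, since we already see the receptor in the input, assuming that we sampled the cleared lysate.

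So we expect a clear anti-FLAG band at the size of full-length ScPEPR1-CFP-FLAG in all three bound fractions, even though the proteins have no affinity for each other. It should also appear with the receptor expressed alone or with free YFP. To test the interaction, we should remake the receptor with FLAG alone or with an unrelated fluorescent protein such as mCherry, and include a free-YFP control. With the existing constructs, we could instead pull down with anti-FLAG and probe with anti-GFP for the much smaller SsPE14-YFP, using single-expression controls to exclude bead binding and CFP-containing receptor fragments.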